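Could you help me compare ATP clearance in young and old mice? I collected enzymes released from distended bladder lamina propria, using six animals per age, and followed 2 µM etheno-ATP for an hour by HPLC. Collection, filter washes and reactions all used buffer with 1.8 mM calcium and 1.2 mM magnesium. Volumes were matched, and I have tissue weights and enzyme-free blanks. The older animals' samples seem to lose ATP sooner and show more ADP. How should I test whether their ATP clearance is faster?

The rate at which ATP disappears depends on both the enzymes present and the ions available to them. Ions complicate the reading when calcium is chelated and magnesium remains. This bladder mixture can then destroy ATP faster while leaving ADP untouched, which NTPDase1's properties would not predict. Experience varies between labs, so check each substrate separately if you ever make that switch.

Your samples had the same normal calcium and magnesium throughout, so the standard comparison is appropriate.

1. Calculate ATP remaining as 100 × etheno-ATP / total etheno-purines, and confirm that the blanks are stable.
2. For each mouse, plot the natural logarithm of that percentage against time. Take the negative slope of the linear portion as the clearance constant.
3. Divide by tissue weight, since larger preparations may release more enzyme.
4. Compare ages with Welch's t test, counting each mouse once, and give the difference with its confidence interval.

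If the older group's values are higher, report greater released ATP-hydrolysing activity per milligram. The extra ADP is consistent with that reading.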